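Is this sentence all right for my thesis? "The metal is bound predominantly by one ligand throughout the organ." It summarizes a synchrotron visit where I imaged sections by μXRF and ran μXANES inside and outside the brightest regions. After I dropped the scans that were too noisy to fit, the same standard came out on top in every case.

As written, it could name the wrong ligand for the organ. The scans you dropped probably came from dilute tissue, leaving you to compare very rich regions with fairly rich ones. Those can agree even when most of the metal is bound to something else.

To support the sentence, compare your bright regions with bulk XANES from matched material, kept frozen and fitted with the same references and energy scale. The bulk result is what belongs in an organ-wide claim.

Meanwhile, work out what you know. Find the intensity range your retained scans cover, allowing for thickness. Divide the background-subtracted counts in that range by the total for a representative map to get w. If your ligand's fitted fraction is f, its overall share lies between w × f and w × f + 1 − w. For illustration, w = 0.3 and f = 0.7 permit anything from 21% to 91%.

Without a bulk spectrum, give each point's loading and write, "This ligand predominated at the measured locations, and whole-organ speciation was not determined."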